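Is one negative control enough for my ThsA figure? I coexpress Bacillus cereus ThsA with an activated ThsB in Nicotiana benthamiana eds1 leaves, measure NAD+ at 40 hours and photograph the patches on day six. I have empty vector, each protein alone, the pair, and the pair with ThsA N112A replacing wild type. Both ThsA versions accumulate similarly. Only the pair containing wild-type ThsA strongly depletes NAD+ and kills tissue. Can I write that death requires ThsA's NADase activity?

N112A lies in the catalytic domain, which makes it the right mutant for your claim. It disables NAD+ cleavage and leaves the signal-binding pocket of the SLOG domain unchanged.

ThsA controls become risky when someone mutates that pocket, as in R371A, and assumes that the enzyme will stay at rest. The SLOG domain appears to restrain the NADase as well as sense the signal. With the catalytic site still working, a pocket mutant can drain NAD+ and kill leaves without any ThsB, so it must first be compared with unstimulated wild type. Your control has no altered sensor and no working catalytic site to release, so that concern does not apply.

Go ahead with the usual reading. Compare the two pairs within each leaf, express NAD+ relative to empty vector, and show the protein levels beside the photographs. Similar accumulation argues against poor expression as the reason the N112A patches survive, and your ThsB-only patches address producer toxicity. You can write that death under these conditions requires ThsA's NADase activity.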